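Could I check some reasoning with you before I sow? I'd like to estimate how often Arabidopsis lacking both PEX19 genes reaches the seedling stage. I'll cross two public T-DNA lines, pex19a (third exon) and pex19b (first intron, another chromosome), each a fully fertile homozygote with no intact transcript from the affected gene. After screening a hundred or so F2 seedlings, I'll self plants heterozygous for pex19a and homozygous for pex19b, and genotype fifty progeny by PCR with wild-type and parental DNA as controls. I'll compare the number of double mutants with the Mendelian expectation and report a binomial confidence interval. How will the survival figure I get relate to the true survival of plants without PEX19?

The first thing I'd wonder about is the pex19b insertion, because a T-DNA in an intron can sometimes be spliced out. Your double mutants would then retain some PEX19 and could survive better than true nulls. That requires correctly spliced message, though, and you have no intact transcript in either line, so it is reasonable to treat both as nulls.

The genes are unlinked, so about one F2 plant in eight should have the genotype you want to self, which is plenty from a hundred. A quarter of its progeny should start as double mutants, or about 12.5 in fifty. That assumes gametes lacking both genes function normally, which your genotyping also checks. Plants heterozygous for pex19a should outnumber those with two wild-type copies about two to one, whereas poor transmission would push this towards one to one.

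Losses leave the denominator as well, so calculate relative survival as three times the number of doubles divided by the number of other seedlings, and convert the confidence limits in the same way. If you found no doubles, the exact 95% interval would reach about 7% of seedlings, or roughly 23% relative survival.

With normal transmission, your figure will be a fair estimate of how often plants without PEX19 reach the seedling stage, relative to their siblings under your growth conditions. Fifty plants will reveal a severe loss, although they cannot exclude rare survivors.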